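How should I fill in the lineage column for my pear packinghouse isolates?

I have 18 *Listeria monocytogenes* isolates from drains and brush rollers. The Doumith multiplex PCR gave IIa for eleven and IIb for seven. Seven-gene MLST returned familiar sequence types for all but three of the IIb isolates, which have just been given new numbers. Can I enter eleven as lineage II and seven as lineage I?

Best answer: Hold back those three. Lineage III can be common in fruit packinghouses, and some strains carry ORF2819, the IIb marker, so repeating the PCR settles nothing. A new type sharing six alleles with a member of an established clonal complex normally shares its lineage. Otherwise, concatenate the seven sequences, align them with references from all four lineages, and build a neighbor-joining tree. Follow clear clustering over the serogroup, and sequence the genome if placement is doubtful. IIb still usually means lineage I, but meanwhile write "lineage unconfirmed (I or III possible)."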